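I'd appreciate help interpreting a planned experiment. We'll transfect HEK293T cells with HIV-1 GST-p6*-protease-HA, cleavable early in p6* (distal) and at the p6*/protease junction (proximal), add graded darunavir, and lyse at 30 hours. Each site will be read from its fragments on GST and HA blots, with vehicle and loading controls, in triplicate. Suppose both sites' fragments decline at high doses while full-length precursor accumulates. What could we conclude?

I start with what the precursor band tells me. Fewer fragments alone could mean poorer expression or sick cells, but those would also lower the full-length protein. Here the substrate accumulates as its products disappear, which is what I would expect from inhibited cleavage.

I do wonder about having both sites in one molecule. Cutting at one could remove the substrate for the other or alter its rate, and a distal fragment could come from either the precursor or an already cleaved intermediate. Could that mimic inhibition of both? If only one site were blocked and the other stayed available, I would expect the other's products to persist or increase, with little buildup of intact precursor. That isn't the supposed pattern. Strictly ordered cleavage could make one site fall because the other does, but processing at both would still be suppressed. The coupling therefore matters mainly for assigning separate potencies.

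I also consider fragment stability, since mature protease can degrade itself and darunavir can protect it. That could strengthen the HA-tagged product at intermediate doses, but it wouldn't explain the high-dose loss of fragments on both blots alongside more precursor.

I would conclude that high-dose darunavir inhibits autoprocessing of this precursor in cells, reducing cleavage at both the distal and proximal sites. I would report the dose dependence as apparent sensitivity in this reporter at 30 hours. Single-site cleavage mutants would be needed only to go further and claim that the two reactions are inhibited independently or differ in intrinsic sensitivity.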